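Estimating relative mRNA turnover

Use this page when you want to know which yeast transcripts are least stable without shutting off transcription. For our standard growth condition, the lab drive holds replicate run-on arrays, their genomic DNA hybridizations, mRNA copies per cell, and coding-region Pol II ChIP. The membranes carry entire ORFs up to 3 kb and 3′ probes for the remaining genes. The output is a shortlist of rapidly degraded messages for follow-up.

The customary calculation divides DNA-normalized run-on by mRNA abundance, but this makes short transcripts look too unstable. Run-on falls off with length more steeply than polymerase occupancy, and that surplus passes straight into turnover.

1. Normalize and average the run-on/DNA ratios to reduce probe and replicate variation.
2. Express log2 run-on and log2 ChIP as z-scores over common genes so that their trends are comparable. Record the run-on log2 mean and SD.
3. Smooth each against ORF length by lowess (initial span 20%), separately per probe type, because probe position affects the signal.
4. Compute rate = 2^[(run-on z − gap) × SD + mean], where gap is the run-on curve minus the ChIP curve. This is the essential step, since merely closing the 3 kb jump leaves the false slope.
5. Confirm that the length trend now matches ChIP, and check agreement with H3K36me3, because validation covers only one platform.
6. Rank by rate divided by mRNA copies. At steady state, this reflects decay plus growth dilution, which all genes share. Verify candidates directly, since the rates assume equal elongation speeds.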